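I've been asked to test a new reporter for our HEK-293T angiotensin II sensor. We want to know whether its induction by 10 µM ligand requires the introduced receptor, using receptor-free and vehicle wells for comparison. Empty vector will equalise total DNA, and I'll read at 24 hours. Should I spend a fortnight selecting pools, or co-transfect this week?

Unequal DNA loads would be the obvious objection, but the empty vector deals with that.

The quick route does mean averaging over cells with very different gene doses. Such variation probably distorts how a population responds to small inputs, and in this sensor transient expression can inflate the EC50 over a hundredfold, with no assurance that titrating plasmids helps. If I were ruling on an amplifier, I'd need the receptor integrated first.

But that error matters only when the conclusion depends on where the curve sits. Mine is a yes-or-no comparison at 10 µM, which is far above the EC50 in either format. The shift may well occur, and it won't change whether induction needs the receptor.

I'll co-transfect this week. I'll set up reporter with receptor and reporter with empty vector, give each ligand or vehicle in triplicate, and compare their induction the next day.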